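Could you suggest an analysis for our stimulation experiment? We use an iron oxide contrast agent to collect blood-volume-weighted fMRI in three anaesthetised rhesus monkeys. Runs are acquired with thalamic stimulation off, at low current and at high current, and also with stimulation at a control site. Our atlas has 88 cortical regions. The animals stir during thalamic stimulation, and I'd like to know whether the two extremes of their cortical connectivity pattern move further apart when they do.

Most people would start with BrainSpace gradients at 10% density using normalized angle, but on your atlas that could miss a real expansion. Commit beforehand to cosine at 10% as your main analysis, then run both kernels at sparsity 0.9, 0.5 and 0.1. Keep alpha at 0.5, as tuning it achieves little. Raise density everywhere if any graph fragments. Within each variant, compare the first gradient's maximum minus minimum against stimulation off, and report all standardized effects. The evidence here is thin, so verify that expansion recurs across variants and is absent at your control site.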